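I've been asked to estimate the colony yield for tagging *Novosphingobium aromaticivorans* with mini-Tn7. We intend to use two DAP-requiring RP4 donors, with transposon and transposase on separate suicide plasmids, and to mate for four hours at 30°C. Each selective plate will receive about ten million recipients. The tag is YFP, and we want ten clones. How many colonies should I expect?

I'm being asked to forecast a rare coincidence, in which two independently supplied components must act before either is lost. I can't get that rate from a list of the functions present. It varies with the host, and can swing between attempts too.

Here the coincidence is between transposon and transposase. In this species, triparental frequencies range from roughly one in ten million to several per hundred thousand, on limited evidence. That means anything from about one colony per plate to hundreds. At the low end, an empty plate would be unremarkable, and I could mistake it for a faulty construct. Wild-type *Rhodobacter sphaeroides* fares worse, and can give no colonies at all.

In both species, recovery improves when a separate conjugal helper strain is included, even though the donors carry RP4. That is an observation without an explanation, so I won't promise a particular gain.

I'll add 400 µL of a DAP-requiring pEVS104 helper to 1 mL recipient, 200 µL transposase donor and 400 µL transposon donor, all at OD600 3. I'll run several matings, plate the concentrated remainder too, and count viable recipients to get our own frequency. Should we still fall short, I'll try pre-expressing tnsABCD from a curable pBBR1 plasmid. That helps substantially in *R. sphaeroides*, but would be an experiment here.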